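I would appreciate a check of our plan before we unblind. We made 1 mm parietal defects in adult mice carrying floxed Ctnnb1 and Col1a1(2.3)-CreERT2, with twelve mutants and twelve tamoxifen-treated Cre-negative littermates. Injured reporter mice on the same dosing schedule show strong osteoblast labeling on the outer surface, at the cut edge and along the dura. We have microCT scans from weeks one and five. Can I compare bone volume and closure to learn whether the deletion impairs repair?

Yes, microCT is a suitable primary readout for your experiment.

Pooled scans become misleading when a deletion misses much of the tissue making the repair. That happens with SMA-CreERT2, which largely spares the dural surface, the source of more than half the new bone. One then has to trace each surface separately on sections. Your reporter shows recombination at all three sites under the schedule you actually used, so there is no large untargeted compartment to dilute the effect.

You can go ahead with the standard analysis.

1. While still blinded, declare week-five bone volume as the primary outcome and closure as secondary. Settle any exclusions for surgical damage now.
2. Register each animal's late scan to its early one, and check that acquisition and reconstruction settings match.
3. Center an identical cylindrical region on each original hole. Make it wide and deep enough to include growth on both faces of the neighboring skull.
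4. Apply one calibrated threshold and one filter throughout, and inspect the segmentation against the grayscale images.
5. Record bone volume and projected open area at both times. Calculate fractional closure as (week-one open area − week-five open area) / week-one open area.
6. Compare genotypes with the mouse as the unit, using Welch's t test or a linear model that includes sex and surgery day if those vary.
7. Plot every animal and report the differences with confidence intervals. Show the change in volume between scans as well, since the region contains old bone that makes percentage differences look smaller.

Less bone gain and slower closure in the mutants would support a requirement for the gene in osteoblasts during repair. If the groups look alike, use the intervals to state how large a deficit remains plausible. Your question does not require surface-by-surface histology.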